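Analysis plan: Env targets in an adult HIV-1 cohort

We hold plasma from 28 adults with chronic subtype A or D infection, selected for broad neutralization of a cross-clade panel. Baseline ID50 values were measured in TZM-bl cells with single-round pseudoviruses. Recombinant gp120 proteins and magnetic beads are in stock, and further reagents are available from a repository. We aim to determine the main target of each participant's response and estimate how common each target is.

Every plasma will be tested directly for N332-supersite dependence, regardless of adsorption. Up to roughly half of such responses may resist removal by monomeric gp120, so using depletion as a gate would undercount them and inflate the apex, interface and gp41 categories.

1. We will adsorb separate aliquots for three or four rounds with gp120 from several strains each plasma neutralizes. An effect is defined as control ID50 divided by treated ID50 exceeding two, assessed across the panel. A negative ELISA will establish only the removal of antibodies binding that preparation.

2. Weak depletion will leave N332, apex, interface and membrane-proximal external region (MPER) targets open, while provisionally counting against the CD4-binding site. Strong depletion will not eliminate the apex or interface.

3. All samples will be titrated against single and double supersite glycan knockouts and their parents. Double knockouts address the use of neighboring glycans. An N332 call requires titer losses in more than three backgrounds, preferably across subtypes.

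4. Apex mutants at 160, 166, 169 and 171 will run in parallel, followed by interface mutants for unexplained activity. Reduced neutralization of pseudovirus made with kifunensine will indicate glycan involvement without locating it.

5. Because screening assays overcall, HIV-2 MPER chimera activity must be confirmed by peptide competition against HIV-1. CD4-binding-site calls require competition of neutralization by a resurfaced core, or blocking of adsorption by a non-broad antibody to that site.

6. Dominant specificity will follow median titer loss and the fraction of viruses affected, with all assays reviewed together. Consistent knockout effects will override failed adsorption. Mixed and undefined calls are permitted, and around a tenth of samples may remain unmapped.

Evidence on depletion-resistant N332 activity differs between cohorts, so we will cross-tabulate adsorption and knockout outcomes to establish its frequency in ours. Since mutations can change Env conformation, assignments will remain indirect until antibodies are isolated.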